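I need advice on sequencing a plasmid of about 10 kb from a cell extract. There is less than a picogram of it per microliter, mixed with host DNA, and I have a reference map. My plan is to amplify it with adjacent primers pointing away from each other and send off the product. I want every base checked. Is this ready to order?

Change the primers first, since yours would mask whatever lies under them. Make them face each other in unique sequence, with 5′ ends about 130 bp apart, and use PrimeSTAR GXL. You might expect only a short band, but you should also get the complete plasmid plus that span, almost as efficiently as with your design. Cut out and sequence the long band. It carries an extra, internal copy of each primer site, identifiable by reads running past that primer's 5′ end. Check mixed calls there independently, because oligo sequence could conceivably carry over.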